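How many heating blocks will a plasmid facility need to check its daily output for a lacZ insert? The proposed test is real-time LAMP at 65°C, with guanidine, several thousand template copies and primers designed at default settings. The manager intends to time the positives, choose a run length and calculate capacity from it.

Blocks needed equal daily batches multiplied by run time plus changeover, divided by available time. Run time follows time to threshold, which depends on the F1c and B1c stems. Going from the default 20-22 nt to 16-18 nt saves roughly a quarter, so timing only the default can overstate the need.

Because sets respond differently, shorten both stems from their 5′ ends to 18, 16, 14 and 12 nt. Run these and the original for 90 minutes with replicate positives and four blanks each. Calculate capacity from the fastest sufficiently sensitive pair whose blanks all stay clean.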